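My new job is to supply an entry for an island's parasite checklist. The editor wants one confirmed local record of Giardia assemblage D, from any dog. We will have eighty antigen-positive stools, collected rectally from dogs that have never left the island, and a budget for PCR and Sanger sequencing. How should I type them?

Misidentified droppings would normally trouble a host record, but rectal collection settles whose they are.

I'd naturally sequence 18S and confirm with β-giardin. That makes two checks of one kind, and such checks can leave out the same things. Indeed, both often overlook assemblage B in mixed infections, probably because amplification favours its companion. If I were declaring dogs free of zoonotic Giardia, their agreement would leave the matter undetermined.

But the editor needs only one demonstration that D is there. Biased amplification can hide an assemblage, and cannot create one. A dog with D and unseen B is still a dog with D. I'll use the ordinary two loci and submit a sample that gives clear D at both.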